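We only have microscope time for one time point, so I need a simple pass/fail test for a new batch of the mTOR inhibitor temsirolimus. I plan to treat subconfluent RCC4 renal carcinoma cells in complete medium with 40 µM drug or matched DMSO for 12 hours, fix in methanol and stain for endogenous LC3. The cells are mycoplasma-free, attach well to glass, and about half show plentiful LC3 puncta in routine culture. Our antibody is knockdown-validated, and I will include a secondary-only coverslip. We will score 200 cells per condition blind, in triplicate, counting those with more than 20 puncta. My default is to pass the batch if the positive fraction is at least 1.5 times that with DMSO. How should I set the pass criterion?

The criterion must separate active drug from inactive drug. Antibody validation and the secondary-only coverslip address staining specificity, while 600 blindly scored cells per condition should readily resolve a change from 50% to 75%. If the DMSO fraction is near one half, a 1.5-fold rise is arithmetically possible, although it becomes impossible once that baseline exceeds 67%.

The next question is whether active drug must produce a rise. The number of LC3 puncta reflects both autophagosome formation and lysosomal clearance, and mTOR inhibition can accelerate both. These cells already carry plentiful puncta, so after 12 hours the standing pool could be larger, unchanged or even smaller. A good batch could therefore fail, and a single time point would not reveal why.

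A rise would not establish potency either. Temsirolimus inhibits mTORC1 at nanomolar concentrations, so at 40 µM a batch with only 1% of its nominal activity would still supply about 400 nM, probably a saturating dose. Tens of micromolar also risk nonspecific stress that can itself accumulate puncta. Moving the 1.5-fold threshold solves neither problem.

Adding a lysosomal blocker with and without drug would help separate formation from clearance. However, it would probably push most cells in both groups above 20 puncta, requiring a new scoring method for what remains an indirect test. Phosphorylation of ribosomal protein S6 is a more direct readout, has a predictable direction of change, and can be imaged in the same single session.

The pass criterion should therefore be based on loss of phospho-S6 rather than on LC3 puncta. Treat cells in complete medium with about 20 nM temsirolimus or matched DMSO for two hours, fix as the antibody requires, and stain for phospho-S6 (Ser240/244). Measure background-subtracted cytoplasmic intensity blind, in triplicate. As the one added control, include a trusted batch, or rapamycin if none remains, at the same concentration. Pass the new batch if it lowers the signal by at least half and achieves at least 80% of the reference reduction, treating these as practical cut-offs fixed beforehand. If the reference itself does not halve the signal, the run is inconclusive.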